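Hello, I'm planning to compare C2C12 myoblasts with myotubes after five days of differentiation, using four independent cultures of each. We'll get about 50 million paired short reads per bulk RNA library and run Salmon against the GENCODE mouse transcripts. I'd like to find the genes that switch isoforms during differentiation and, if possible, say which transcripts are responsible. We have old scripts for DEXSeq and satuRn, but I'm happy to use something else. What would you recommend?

I recommend edgeR's diffSplice on counts divided by their quantification overdispersion, the extra variance caused by reads that fit several isoforms. In simulations of low-variability, two-group experiments with twofold changes, it ranks best and controls the false discovery rate (FDR). How much it owes to the division hasn't been established.

1. Run Salmon with `--numGibbsSamples 100`.
2. Import with `catch <- catchSalmon(paths)` and form `catch$counts / catch$annotation$Overdispersion`.
3. Filter and normalize after dividing.
4. Using at least edgeR 4.6.0 and limma 3.64.0, fit with glmQLFit, then call diffSplice with your gene identifiers. You'll get both gene and transcript results.

Please don't pipe that matrix into both old scripts, as division only benefits some tests. DEXSeq should have it, and then controls FDR for genes, but its transcript calls are too liberal on either input. satuRn ranks worse after division and should have raw estimates. With four replicates, expect its recommended empirical P-values to give little or nothing, which wouldn't show that switching is absent. Skip DRIMSeq, whose FDR stays too high either way.

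Findings vary from lab to lab, so test the choice while you wait for sequencing:

5. Simulate several sets of reads with known switches and unchanged genes, using your annotation, four cultures per group and realistic variability. Simulating counts would bypass the read ambiguity.
6. Quantify them with Salmon. Run edgeR and any competitor on raw and divided counts, first filtered separately and then on a common transcript list. If a gap between inputs disappears on the common list, it points to filtering. If it remains, the divided values are implicated, though you won't know why.
7. Discard options with excessive FDR and take the most powerful survivor, keeping the inputs above when differences are within the scatter between runs.

Unless that exercise favors something else, analyze your myotubes with edgeR on divided counts.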